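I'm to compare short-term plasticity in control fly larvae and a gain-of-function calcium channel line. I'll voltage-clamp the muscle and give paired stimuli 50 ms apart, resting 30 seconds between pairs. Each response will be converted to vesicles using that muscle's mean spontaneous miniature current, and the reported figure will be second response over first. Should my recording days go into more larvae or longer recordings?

Carry-over between pairs would be the obvious concern, but 30 seconds is ample rest after two stimuli.

What makes me pause is calling each spontaneous event one vesicle. If a yardstick is really several units stuck together, everything measured with it counts short. In mutants like these, minis probably include multiple vesicles, even once tetrodotoxin or calcium removal has eliminated the giants. For absolute counts I'd need the first evoked peak, lowering each genotype's calcium until failures predominated.

But I'm reporting a ratio within one muscle. Both responses get the same divisor, and it cancels. Doubling the mini would halve both counts and leave my answer untouched.

So the days go into more larvae. I'll average about ten pairs per muscle, take the ratio of the mean responses, interleave the genotypes, and treat each larva as one replicate.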